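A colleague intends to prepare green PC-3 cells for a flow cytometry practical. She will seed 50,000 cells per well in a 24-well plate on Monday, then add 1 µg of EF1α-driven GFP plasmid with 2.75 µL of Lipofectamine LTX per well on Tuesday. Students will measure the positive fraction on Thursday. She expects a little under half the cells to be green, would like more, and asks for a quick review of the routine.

The schedule is fine, but the plasmid dose should come down tenfold. PC-3 cells react strongly to foreign DNA, and the customary microgram reduces the share that express. With exactly these materials, 0.1 µg gives roughly 70% positive cells, compared with the roughly 40% she can expect as written.

She must leave the lipid at 2.75 µL. The improvement probably comes from milder activation of the cells' innate defenses, though having more lipid per unit of DNA could also be responsible. An unchanged lipid volume secures the benefit in either case. She should also avoid replacing the missing mass with empty vector, since that brings back the original load and ratio and may forfeit the gain.

Thursday's reading falls within the one to two days over which the effect is known, so no preliminary run is needed. She should seed as planned, complex 0.1 µg of plasmid with the full 2.75 µL per well, and have the class measure within 48 hours of transfection.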